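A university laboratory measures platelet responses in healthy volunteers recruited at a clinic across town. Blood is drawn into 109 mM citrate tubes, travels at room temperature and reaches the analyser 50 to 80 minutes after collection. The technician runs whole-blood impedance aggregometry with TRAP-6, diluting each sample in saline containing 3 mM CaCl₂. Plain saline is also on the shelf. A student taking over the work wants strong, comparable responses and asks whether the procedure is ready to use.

A hasty review might remove the calcium because it can depress responses in fresh blood. For these samples, that would give away signal for no benefit.

**Question 1. When is a calcium diluent a poor choice for citrated blood?**

It can backfire when the test starts about five minutes after the draw. The TRAP response with calcium is then roughly 30% below its rested value, while the response with plain saline is already full. Plain saline therefore appears to give more aggregation at that time, even though citrate binds calcium. The mechanism is unknown, and the evidence is limited to healthy adults.

**Question 2. Which fact decides the choice in this laboratory?**

Every tube is at least 50 minutes old when it reaches the instrument. The blood has rested in transit, so the early depression has passed. From 30 to 120 minutes, saline with calcium is the preferred diluent and gives a somewhat larger response. The student should keep the technician's procedure, and no extra rest is needed.

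**Question 3. How should each sample be run?**

1. Note the collection time and plan to start within 120 minutes of it.
2. Warm the diluent, 154 mM NaCl with 3 mM CaCl₂, to 37 °C.
3. Combine 300 µL of diluent with 300 µL of blood in the test cell.
4. Incubate the mixture for three minutes at 37 °C.
5. Add 20 µL of 1 mM TRAP-6, giving 32 µM.
6. Record the area under the curve for six minutes, and write the actual delay beside it.

Any cutoff used to interpret the results should have been validated for this tube, diluent, agonist and interval. With those conditions matched, the student can read the responses in the usual way.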